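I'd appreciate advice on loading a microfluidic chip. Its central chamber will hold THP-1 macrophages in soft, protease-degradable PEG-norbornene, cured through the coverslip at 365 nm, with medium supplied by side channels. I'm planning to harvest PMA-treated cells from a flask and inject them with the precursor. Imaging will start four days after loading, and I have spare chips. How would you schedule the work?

Move the PMA treatment to after loading. Your plan still detaches macrophages and cures them into PEG, which can leave few alive even where THP-1 monocytes do well.

Inject monocytes, cure, and supply 200 nM PMA through the side channels for 72 hours, then flush twice. Reports from different labs are mixed, so try about three chips in each order, measuring viability before loading and on days 1 and 3. Check CD11b and CD68 against untreated and flask-differentiated cells. If survival and markers are good, load the experimental chips with monocytes.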